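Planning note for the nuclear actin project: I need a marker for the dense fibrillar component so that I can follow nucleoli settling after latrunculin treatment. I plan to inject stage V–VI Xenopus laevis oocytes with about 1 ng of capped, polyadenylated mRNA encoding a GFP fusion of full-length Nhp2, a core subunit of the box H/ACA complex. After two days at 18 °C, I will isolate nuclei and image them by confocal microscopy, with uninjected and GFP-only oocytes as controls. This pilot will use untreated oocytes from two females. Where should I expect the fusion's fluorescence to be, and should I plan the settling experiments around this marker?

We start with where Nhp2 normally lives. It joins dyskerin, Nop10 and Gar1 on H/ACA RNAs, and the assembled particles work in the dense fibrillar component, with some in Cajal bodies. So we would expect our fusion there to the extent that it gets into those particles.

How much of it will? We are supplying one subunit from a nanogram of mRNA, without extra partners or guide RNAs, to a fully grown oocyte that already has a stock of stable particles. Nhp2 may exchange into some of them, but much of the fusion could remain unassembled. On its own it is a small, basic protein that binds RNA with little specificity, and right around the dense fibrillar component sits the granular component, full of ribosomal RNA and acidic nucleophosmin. That gives us two conceivable destinations, and nothing in our description tells us which wins. We have to rely on the limited experimental evidence here, which indicates that an Nhp2 fusion expressed on its own in fully grown Xenopus oocytes enters the existing nucleoli and concentrates in their dense fibrillar component. We could not assume that for every H/ACA subunit, but we have chosen full-length Nhp2, and a nanogram of mRNA with two days of expression is a routine way to supply it. There is little risk that a granular pool will dominate, and no call for extra partners or a different marker.

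We should expect bright patches inside each nucleolus against weaker nucleoplasmic fluorescence. When we image the pilot, a transmitted-light view of the same field will show whether those patches lie within an outer, dimmer layer, while the uninjected and GFP-only nuclei account for autofluorescence and the tag. Such patches will also give us clear objects to track as the nucleoli fall. Let's go ahead with the injections and design the settling experiments around this fusion.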